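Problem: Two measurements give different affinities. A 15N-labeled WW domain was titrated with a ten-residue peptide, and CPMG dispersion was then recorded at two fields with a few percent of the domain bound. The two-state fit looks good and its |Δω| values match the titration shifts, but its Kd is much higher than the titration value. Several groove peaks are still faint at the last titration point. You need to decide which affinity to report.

Use the titration Kd. Peaks that stay faint near saturation suggest exchange among bound conformations, which raises the bound R2. A fit that gives both states one R2 compensates by lowering the bound population, pB, so Kd can rise about tenfold while |Δω| stays correct. How often this happens is unknown.

From total protein P and peptide L, calculate S = P + L + Kd and fix pB = [S − √(S² − 4PL)]/(2P). Refit with separate free and bound R2 values, and check that the large bound values belong to the faint peaks.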